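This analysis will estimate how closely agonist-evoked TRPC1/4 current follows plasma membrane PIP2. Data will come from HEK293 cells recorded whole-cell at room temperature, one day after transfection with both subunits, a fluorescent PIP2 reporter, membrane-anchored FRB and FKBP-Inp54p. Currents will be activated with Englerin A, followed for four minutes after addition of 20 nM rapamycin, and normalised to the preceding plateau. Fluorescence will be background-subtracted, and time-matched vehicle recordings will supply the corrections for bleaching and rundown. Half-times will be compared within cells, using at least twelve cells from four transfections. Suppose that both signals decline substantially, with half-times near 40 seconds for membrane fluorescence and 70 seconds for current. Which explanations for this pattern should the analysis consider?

The fluorescence reports how much probe is bound at the membrane, while the current reports channel opening. Neither is linear in PIP2, so two signals following the same falling lipid pool can have quite different half-times.

First, consider what you would see if the channel didn't need PIP2 at all. Rapamycin might inhibit it directly or through FKBP12 and mTOR, which vehicle recordings would not reveal. To explain your result, though, 20 nM would have to remove much of the current in about a minute. Direct effects of rapamycin on channels generally need micromolar concentrations, and mTOR signalling is a poor candidate for such a fast, large effect in a dialysed cell at room temperature. Meanwhile, the reporter shows lipid loss on the timescale expected for phosphatase recruitment. Recruiting catalytically dead Inp54p would confirm the point, but I would not treat this as a leading explanation.

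Englerin A responses can also fade, and calcium entry can stimulate phospholipase C, lowering both signals. These processes also occur with vehicle, so your correction should handle them unless the vehicle decline approaches that seen with rapamycin.

I would read the pattern as PIP2 depletion reducing the current, most likely with the channel having a higher apparent affinity than the reporter. Its sites would then stay occupied until much of the probe had left the membrane. The analysis should also consider slow lipid release or slow gating after release, a local pool that empties later, and partial support from the PI4P that Inp54p produces. Plot current against fluorescence within each cell: a common curve across different depletion rates would favour an affinity difference, whereas a fixed delay would favour a slow channel step. The 30-second gap alone cannot separate these explanations or supply a binding constant.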